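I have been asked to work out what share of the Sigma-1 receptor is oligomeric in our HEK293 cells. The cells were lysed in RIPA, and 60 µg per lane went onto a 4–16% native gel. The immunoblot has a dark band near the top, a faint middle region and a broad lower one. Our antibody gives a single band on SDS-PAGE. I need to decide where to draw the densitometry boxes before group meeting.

Heavily loaded native lanes of RIPA lysate can show a top band even without the receptor. Our clean denaturing blot cannot rule this out, because native gels present different epitopes. I will treat that band as probably non-specific, since counting it could greatly inflate my answer. I need knockout lysate alongside, to see which regions vanish, and a 25 µg lane, where background should fade. Three hours of BD-1047 on intact cells should shift signal from lower to middle. If those controls agree, I will report middle/(middle + lower).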